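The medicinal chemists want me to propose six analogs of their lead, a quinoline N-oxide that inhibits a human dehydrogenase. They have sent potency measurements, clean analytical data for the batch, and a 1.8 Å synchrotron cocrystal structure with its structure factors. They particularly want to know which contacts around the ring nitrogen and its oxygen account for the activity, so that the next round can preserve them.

Before interpreting any contact, I need to locate that oxygen in omit density. Even with a clean batch, it can migrate onto carbon, apparently during data collection. The likely 2-quinolone has its oxygen about 2.6 Å away and a nitrogen that donates a hydrogen bond, so trusting the coordinates could have me designing around the wrong molecule. How often this happens is unknown.

I will calculate a simulated-annealing omit map without ligand or pocket waters and verify the ring's orientation. In the N-oxide difference map, a hole at oxygen alone would suggest loss, while a companion positive peak 1.2–1.4 Å from an adjacent carbon would suggest migration. In that case I will refine each isomer identically under its own restraints and compare residual peaks, relative oxygen B-factors and hydrogen-bond partners, without relying on R-free.

If the oxygen is on nitrogen, I can design around its contacts. If it has moved, we should deposit the quinolone, report both compounds and leave that oxygen's contacts out of our explanation of the lead's potency. If the density is ambiguous, I will retain the N-oxide and mark those designs as tentative.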